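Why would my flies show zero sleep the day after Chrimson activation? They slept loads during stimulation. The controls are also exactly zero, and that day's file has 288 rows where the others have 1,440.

The zeros are almost certainly an analysis artefact. A day has 1,440 minutes, and 288 rows is exactly what you get with five-minute bins, so that day was probably recorded or exported at a different interval. A script expecting one-minute rows could then reject the day or fail to find consecutive inactive minutes, and report zero for every fly, controls included.

Open the file and look at the timestamps. If they are five minutes apart and span the whole day, go back to the raw monitor files, export that day again in one-minute bins and rerun it. Check that the dates, status codes and count columns match those of a good day too.

If it was actually acquired at five-minute intervals, you can still rescue it by scoring each bin with zero counts as five minutes of sleep. This underestimates sleep somewhat, because it misses inactivity that straddles bins, so rebin your baseline and stimulation days the same way before comparing. Totals will be usable, but bout lengths will be coarse. Simply treating the rows as minutes would demand 25 minutes of stillness and usually give low values rather than exact zeros, so also check whether your script turns missing values into zeros.

If the timestamps are one minute apart, you have only 4.8 hours of data, and the recording or export was cut short. Look for the remainder in the raw files or a second file created after a restart. If it isn't there, treat the day as missing and repeat the experiment with computer sleep and automatic restarts disabled.

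To confirm the fix, score one control fly by hand and compare it with the script, then add a check that stops the analysis whenever the interval or row count is wrong. Your flies may still sleep less after activation, but you can only judge that once the controls look normal.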